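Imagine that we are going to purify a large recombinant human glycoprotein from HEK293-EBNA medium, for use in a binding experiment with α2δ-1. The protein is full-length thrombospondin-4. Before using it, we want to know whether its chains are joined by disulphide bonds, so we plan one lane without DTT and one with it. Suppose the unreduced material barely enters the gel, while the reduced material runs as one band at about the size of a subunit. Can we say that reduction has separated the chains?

Yes, we can. You may remember that its partner in this experiment calls for more care. Soluble, truncated human α2δ-1 from these same cells runs about 20 kDa lower after reduction, as though it had shed a small chain, and yet most of it is uncleaved. We don't know why it does that. To claim cleavage there, you have to show that the main species loses its C-terminus and the mass that goes with it.

But look at which protein is in our lanes. Thrombospondins are disulphide-linked oligomers, and thrombospondin-4 is a pentamer. Break the bonds between its subunits in SDS, and each subunit travels by itself. We are picturing a very large assembly giving way to a band of monomer size, which is exactly what that structure predicts. We are making no inference about a protease cutting within a chain, and whatever explains the behaviour of α2δ-1 has no bearing on the answer.

So read this gel in the ordinary way. Write down that the protein is a disulphide-linked oligomer, and set up the binding experiment.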